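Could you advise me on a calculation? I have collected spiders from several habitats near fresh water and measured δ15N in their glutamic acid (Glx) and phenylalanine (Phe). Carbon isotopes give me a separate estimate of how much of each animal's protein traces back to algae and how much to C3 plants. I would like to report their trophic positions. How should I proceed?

Give the spider's own feeding step a separate term. Spiders appear to widen the Glx−Phe difference by only about 1.9‰, so the standard equation, which assumes 7.6‰ at every step, places them about 0.75 levels too low. Use:

Trophic position = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64

Here β = 3.4f − 8.4(1 − f), and f is your algal fraction. Keep 7.64 as the divisor, because lower steps fractionate normally. Evidence for 1.89 is limited, so measure some prey and check that your spiders' differences exceed theirs by well under 7.6‰.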